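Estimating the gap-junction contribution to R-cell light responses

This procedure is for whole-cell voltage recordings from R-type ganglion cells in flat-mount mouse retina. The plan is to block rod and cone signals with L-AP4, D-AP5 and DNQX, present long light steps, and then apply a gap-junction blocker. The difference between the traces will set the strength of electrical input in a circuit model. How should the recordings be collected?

1. Record in control medium, then in 100 μM L-AP4. The response reverses to a hyperpolarization, exposing the cell's OFF input.
2. Add 30 μM D-AP5 and 40 μM DNQX. Do not use this as your reference condition. In R-cells, some OFF input survives these drugs, and the model could wrongly count it as coupling.
3. Give 15-second steps at about 11 to 13.5 log photons/cm²/s. Compare the final five seconds with baseline along the lower voltage envelope, which limits distortion by spikes. Expect a modest hyperpolarization that hardly varies with intensity, sometimes followed by a burst.
4. Repeat after ten minutes, then **add 1 μM ACET** and measure again. This GluK1 kainate receptor antagonist removes most of the leftover input. Results differ between labs, so keep both sets of traces.
5. Hold some cells in the three drugs equally long, because slow wash-in or rundown could mimic ACET's effect.
6. Use the four-drug trace as your reference, and apply the gap-junction blocker with all four still present.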